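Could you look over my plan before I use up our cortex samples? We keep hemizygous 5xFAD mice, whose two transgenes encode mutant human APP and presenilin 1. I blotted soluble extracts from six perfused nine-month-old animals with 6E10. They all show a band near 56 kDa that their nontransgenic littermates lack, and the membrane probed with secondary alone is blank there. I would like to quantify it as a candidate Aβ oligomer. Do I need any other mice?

A band missing from wild-type lanes could come from any transgene the experimental animals carry. That matters when one of them encodes human tau, because brain with mutant human tau and no human APP can give a 6E10 band around 55 kDa. The evidence is slight and cross-reaction is unconfirmed, but mice expressing both proteins need a tau-only lane to check.

Your second transgene is presenilin 1. With no human tau in these animals, the nontransgenic littermates are the right comparison, and you need no other mice.

Go ahead with equal protein loads from both genotypes, extracted identically, and include synthetic Aβ as a positive control. Keep the secondary-only membrane, since IgG heavy chain runs close by. Measure the band within the linear range of detection and normalize it to total protein.

As usual, 6E10 also recognizes APP and some of its fragments. Probe a duplicate for the APP C-terminus, and see whether Aβ40 or Aβ42 end-specific antibodies recover the band. Until then, "candidate oligomer" is the right description.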